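A *Yersinia enterocolitica* genome can carry the marker gene *ail* and return no hit for it in a database screen. Other genes turn up normally. The stored version of *ail* probably differs too much from this species' version to pass the similarity cutoff.

Short sequencing reads can likewise hide parts of a duplicated gene. Once its introns have diverged, their reads stop aligning to the reference, and the copy seems to consist only of exons. Both searches report an unfamiliar version as missing.

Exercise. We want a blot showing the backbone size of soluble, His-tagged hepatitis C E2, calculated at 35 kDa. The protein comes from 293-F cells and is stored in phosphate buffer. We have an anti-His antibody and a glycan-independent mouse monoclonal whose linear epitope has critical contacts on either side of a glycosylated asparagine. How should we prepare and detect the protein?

Solution. The job requires altering a target where one detector reads it, which risks making it unrecognisable. The monoclonal corresponds to the reference sequence, and digested E2 to the diverged gene. Reaching backbone size takes PNGase F, which turns each glycosylated asparagine into aspartate. A successful digest could therefore look like lost protein.

PNGase F can abolish detection at such an epitope, even though neither the sugar nor its asparagine is a required contact. The new charge is a plausible but untested explanation, and the evidence covers one antibody.

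Digest with PNGase F, but read the size from an anti-His blot. Stain the same digest for total protein beside an enzyme-only lane, since PNGase F also runs near 35 kDa. EndoH, which leaves the asparagine intact, may preserve monoclonal binding, but cannot give backbone size if complex glycans are present.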